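**Detecting acetylation on one subunit of a stable complex**

In pulldowns from budding yeast, the septin Shs1 gives a much weaker acetyl-lysine Western signal when it carries C-terminal GFP, or even a small triple-HA tag, than when it is recovered untagged through its partner Cdc11. The usual approach of tagging the protein you want to examine could therefore lead you to underestimate its acetylation or dismiss it as background.

The likely explanation is that the tag disturbs a tail needed for acetylation elsewhere on the protein. Deleting the Shs1 tail abolishes the signal without reducing incorporation into the complex. Masking of the tail's own lysines cannot be the whole cause, because replacing them lowers the signal less than triple-HA does. However, tagging might instead change what you recover: Shs1-GFP used as bait could capture free, poorly acetylated protein, and HA-tagged Shs1 could enter the complex poorly. Leaving Shs1 untagged helps either way, although you then measure only the Shs1 that purifies with Cdc11.

This applies to plasmid constructs too. Removing triple-HA from plasmid-borne Shs1 restores the signal to the level of the untagged genomic protein, so build your mutants without it.

The effect is not established for other proteins, modifications or tag positions, but leave your target untagged anyway when a stable partner is easy to tag. If that would be costly, or later work needs the tag, first pull down tagged and untagged versions through the same partner and compare their modification signal per amount of target. Keep the tag for this assay if the ratios match, and drop it if they differ or the amounts cannot be compared.

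A tagged target is still sufficient when you ask only whether it can be modified and have verified that the signal comes from the target, not its tag or a co-migrating protein. It is also right when the fusion itself is your subject.

One way to prepare septin complexes is to capture Cdc11-GFP, wash three times in 1 mL of ice-cold buffer containing 300 mM sodium acetate and 0.5% NP-40, and separate the proteins on a 7.5% gel. Confirm the band's identity against a strain lacking the target, and judge its blot signal against the amount of target on a silver stain. That requires a resolved band, which triple-HA-tagged Shs1 does not give because it runs with Cdc3.

To measure Shs1 acetylation, leave Shs1 untagged, purify it through Cdc11-GFP, and read the native protein's band.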